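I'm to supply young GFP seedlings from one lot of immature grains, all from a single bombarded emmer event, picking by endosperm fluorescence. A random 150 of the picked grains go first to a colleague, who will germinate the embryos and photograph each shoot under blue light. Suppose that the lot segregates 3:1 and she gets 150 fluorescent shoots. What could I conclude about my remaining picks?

I'd be looking at one tissue and making promises about another, and tissues with the same genes needn't express them alike. In bombarded wheat, a bright endosperm sometimes comes with a dark embryo, and in a few events it always does. The 3:1 ratio wouldn't reassure me.

To mislead me, though, that mismatch would have to be reasonably common in this event. Her shoots bear directly on that, since they are a random sample of my picks, from the same generation, seen at the stage I'm supplying. No failures in 150 puts the 95% upper limit at about 3/150, or 2%.

So I could conclude that at least about 98% of the remaining picks that germinate should fluoresce. I'd carry on sorting this lot by endosperm and plate the usual number.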